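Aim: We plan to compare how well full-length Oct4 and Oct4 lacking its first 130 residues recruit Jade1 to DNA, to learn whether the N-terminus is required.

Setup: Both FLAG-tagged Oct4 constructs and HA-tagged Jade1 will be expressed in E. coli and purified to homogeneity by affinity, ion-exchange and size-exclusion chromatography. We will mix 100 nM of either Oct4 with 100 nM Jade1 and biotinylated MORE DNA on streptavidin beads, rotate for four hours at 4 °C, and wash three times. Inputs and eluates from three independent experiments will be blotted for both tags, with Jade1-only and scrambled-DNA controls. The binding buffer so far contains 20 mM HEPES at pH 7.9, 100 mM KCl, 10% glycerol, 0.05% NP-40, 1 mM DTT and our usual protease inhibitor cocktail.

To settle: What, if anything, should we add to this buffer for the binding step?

Our binding reaction contains only two purified proteins and a defined DNA, which removes the reason for many familiar pulldown additives. Recipes for nuclear extracts include phosphatase inhibitors to preserve modifications and competitor DNA to soak up other DNA-binding proteins. Our proteins come from E. coli, so they should have no mammalian phosphorylation to protect, and three columns should leave little contaminating enzyme or DNA-binding activity. Competitor could simply draw some of our Oct4 away from the beads. Neither Oct4 binding to DNA nor simple recruitment of Jade1 should require ATP, magnesium or acetyl-CoA.

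Purity does mean that we lose the bulk protein that would otherwise coat the tubes and beads, which makes BSA worth considering. However, we already have 0.05% NP-40 to limit sticking, and 100 nM is not extremely dilute. The Jade1-only control will show whether Jade1 binds the beads or DNA by itself, and the scrambled DNA will show how much recovery depends on the MORE sequence. Blotting the eluates for both tags also lets us distinguish poorer Jade1 recruitment from poorer DNA binding by the truncated Oct4.

Oct4's DNA-binding domain is sensitive to oxidation, but 1 mM DTT should last through four hours in the cold. The pH and 100 mM KCl are mild enough that we would expect both the DNA contact and a reasonably stable protein interaction to survive.

Jade1 has PHD fingers that need zinc to stay folded. That zinc is normally acquired during expression and held tightly, and none of our listed buffer components should readily strip it, so we see no need to supply more. Excess zinc can itself aggregate proteins. The one unknown is our usual inhibitor cocktail, since some versions contain EDTA to block metalloproteases in lysates. Four hours with a chelator could weaken those fingers and reduce recruitment by both constructs, while offering little benefit with proteins this clean.

We will therefore add nothing to the buffer, and just confirm that the cocktail is the EDTA-free kind. We are fairly confident that these conditions will give a fair comparison of the two Oct4 constructs.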